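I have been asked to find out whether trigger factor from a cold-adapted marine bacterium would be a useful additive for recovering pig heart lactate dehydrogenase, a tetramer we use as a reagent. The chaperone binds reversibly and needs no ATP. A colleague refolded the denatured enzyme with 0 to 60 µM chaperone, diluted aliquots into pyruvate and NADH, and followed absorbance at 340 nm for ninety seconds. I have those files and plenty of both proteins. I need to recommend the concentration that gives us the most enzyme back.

Each of these traces comes from a mixture of finished tetramers, loose subunits and chaperone, all carried into the cuvette together. Subunits held by the chaperone may be almost folded, but they contribute nothing until they assemble, and recapture keeps interrupting them. More chaperone means a longer wait. Ninety seconds could therefore shortchange exactly the samples with the most additive, so I need longer recordings.

I will run the 60 µM sample first, reading every 15 seconds for up to an hour. That duration is only a guess, and the real requirement is that the trace stops getting steeper. NADH and pyruvate must last until then.

Next I will repeat the series with one enzyme concentration and one dilution, since assembly depends on concentration. I will include a blank and an equal amount of native enzyme, and start reading immediately after mixing.

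For each trace, I will slide a window along the data, wide enough to smooth the noise, and fit the steepest sustained straight stretch. Absorbance falls in this assay, so I want the fastest decline, wherever it occurs. Percent yield is 100 × (sample slope − blank slope)/(native slope − blank slope), using that stretch for both sample and native enzyme. I will list the lag separately, as the time where the fitted line meets the starting absorbance. A trace that is still steepening needs longer, and one cut short by substrate loss or product buildup gives a lower bound.

The evidence for this behavior comes from GAPDH with trigger factor, so I must check my own pair. The lag should grow with chaperone, shrink when I raise both proteins together, and be much shorter than refolding from denaturant. Otherwise I may be seeing something else, such as fresh folding in the cuvette. My recommendation will state that the yields include subunits ready to assemble.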